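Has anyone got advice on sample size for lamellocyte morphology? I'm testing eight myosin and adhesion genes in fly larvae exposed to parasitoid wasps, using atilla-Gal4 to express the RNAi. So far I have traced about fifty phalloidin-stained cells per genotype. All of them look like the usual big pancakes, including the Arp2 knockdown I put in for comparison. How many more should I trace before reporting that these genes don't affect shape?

Your negatives all come from atilla-Gal4, which turns on only once a cell is becoming a lamellocyte. The targeted proteins may still be there, and extra tracing won't tell you. Arp2 can't tell you either, because these cells stay pancake-shaped even when Arp2/3 or WAVE is knocked down.

Redo the crosses with Tep4-Gal4, Bloomington 76750, using two or more lines per gene. People pass it over as a prohemocyte driver, but it also expresses in lamellocytes, more strongly than your current one. Swap Arp2 for frl, Rac2 or Cdc42 RNAi. Those cells should be visibly stellate, with lower circularity (4π × area / perimeter²) than luciferase RNAi controls.

Then stain for whichever targets you can. A convincing negative is a normally shaped, Atilla-positive cell that has lost the protein, next to plasmatocytes that still have it.

The evidence on driver strength concerns reporter signal, so better knockdown isn't guaranteed. You can check the strength yourself by crossing both drivers to the same nuclear fluorescent reporter and comparing background-normalized intensity in lamellocytes.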